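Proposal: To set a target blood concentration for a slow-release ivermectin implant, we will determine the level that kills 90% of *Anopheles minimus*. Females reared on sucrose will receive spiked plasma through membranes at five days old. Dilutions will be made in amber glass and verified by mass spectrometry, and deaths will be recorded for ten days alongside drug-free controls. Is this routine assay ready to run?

Review: Drug loss on containers is the usual concern, but your measured concentrations dispose of it. I am more troubled that a threshold found in one medium will be applied in another. A medium can be harmless by itself and still change what a dose does, which no blank will expose.

At equal concentrations, ivermectin kills more *An. minimus* in plasma than in whole blood. Your target would be too low, and an implant that met it could underperform.

Please don't adjust it using figures from *An. dirus*, in which plasma is, for unknown reasons, the less lethal meal. Even the direction fails to transfer. Instead, add one part of each plasma dilution to 99 parts fresh whole blood, and pilot the range again.

Sucrose alone may also cost you a tenth or so of your controls. Offer 5% multivitamin syrup with 5% sucrose for the first 48 hours of adult life, which may reduce those losses. Then return to 10% sucrose, since longer supplementation inflates the LC50 in *An. dirus*, though apparently not in your species.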